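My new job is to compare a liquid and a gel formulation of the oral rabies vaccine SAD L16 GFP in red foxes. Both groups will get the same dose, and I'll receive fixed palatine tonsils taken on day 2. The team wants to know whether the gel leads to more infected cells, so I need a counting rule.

Green alone is a risky rule. By day 2, this tissue has cells with strong nucleoprotein (N) staining and no GFP signal. Images show them, but I have no figure for how many I'd overlook.

For both formulations, I'll pick candidates with an N antibody and give GFP its own column. I can't assume the N total is truer, since it might include debris or phagocytes that swallowed antigen. If many cells have only N, I'll stain for cell type and admit just the intact epithelial ones with inclusions to my infected count.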